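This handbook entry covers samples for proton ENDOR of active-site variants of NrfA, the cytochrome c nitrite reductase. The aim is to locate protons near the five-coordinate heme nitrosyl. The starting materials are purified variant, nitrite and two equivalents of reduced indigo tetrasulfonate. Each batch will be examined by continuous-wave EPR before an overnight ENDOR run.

Two equivalents is very little reductant for a nitrosyl that forms slowly. For at least one variant, freezing after 30 minutes under these conditions gives up half the signal or more. Half the signal requires four times the averaging, so our default for similar variants includes an NO donor.

1. Incubate 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye anaerobically at pH 7 for 30 minutes. Avoid reduced methyl viologen, which can drive the reaction through to ammonium.
2. **Add DEANO to 1.8 mM (30 equivalents) and wait 60 more minutes.** Together, these supply the two- to threefold gain that approximately fills the sites.
3. Freeze the EPR and ENDOR tubes together so that their contents match. This matters because the treatment may shrink the share of a minor six-coordinate form.
4. Doubly integrate a nonsaturated 100 K spectrum against 100 and 200 µM Cu-EDTA, since line shape alone cannot show occupancy.
5. Give the overnight slot to a batch with close to one spin per active site.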